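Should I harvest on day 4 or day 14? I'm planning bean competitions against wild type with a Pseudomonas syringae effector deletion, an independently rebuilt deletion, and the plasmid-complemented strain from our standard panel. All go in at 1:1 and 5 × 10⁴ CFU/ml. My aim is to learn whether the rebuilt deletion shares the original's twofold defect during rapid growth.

An early finish always makes me ask whether something slow will be mistaken for something broken. Short assays do this to weakened wall-digesting enzymes, which can sit through a long lag before bursting bacteria. Your complemented strain is open to the same misreading, since plasmid rescue can be invisible on day 4 and apparently complete by day 14. Declaring that it had failed would require sampling well into the plateau.

But the delay misleads only when the conclusion depends on rescue. Yours depends on two deletions, neither carrying the plasmid, and nothing the third strain does can change that comparison.

Take day 4, which falls within rapid growth. Divide each leaf ratio by its inoculum ratio, and compare the two deletions' log indices, with confidence intervals.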